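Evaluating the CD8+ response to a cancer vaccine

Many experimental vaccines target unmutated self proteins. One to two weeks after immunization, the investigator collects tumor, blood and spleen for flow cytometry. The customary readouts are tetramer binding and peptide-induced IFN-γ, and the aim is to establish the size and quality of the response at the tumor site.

Treat these readouts as separate, incomplete counts. Tetramer staining demands adequate receptor density and affinity, whereas sustained stimulation can draw a little cytokine from impaired, low-avidity cells. Staining may consequently miss more tumor cells than the cytokine assay does, and expressing producers as a share of binders exaggerates function.

Perfuse before excising tumors, then divide every sample. Stain one portion with tetramer, unstimulated. Incubate another with about 1 µg/mL peptide for five hours, adding brefeldin A after hour one. Retain CD3-low and CD8-low events, since activation lowers both markers.

After background subtraction, divide the tetramer frequency by the IFN-γ frequency. Undercounting is suggested when this quotient approaches one in blood but falls below it in tumor.

Establish quality independently. Run tenfold peptide dilutions, confirm a plateau, and normalize to each sample's highest dose. Depressed intermediate responses indicate reduced avidity. Within the IFN-γ gate, compare cytokine intensity, TNF-α coproduction and CD107a with spleen, as blood may itself be affected.

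This pattern has a slender evidence base and no established correction factor. Each laboratory should measure its own gap.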